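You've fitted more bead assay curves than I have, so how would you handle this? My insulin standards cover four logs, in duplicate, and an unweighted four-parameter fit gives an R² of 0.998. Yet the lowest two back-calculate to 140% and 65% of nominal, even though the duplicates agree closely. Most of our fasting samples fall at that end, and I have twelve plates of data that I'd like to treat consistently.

I'd refit with weighting. Scatter grows with signal, so an unweighted fit chases the top standards, and R² barely notices misses at the bottom. Close duplicates that miss in opposite directions fit that explanation.

1. On three or four plates, fit a four-parameter curve with 1/y² weighting. Compare 1/y, and try five parameters if the residuals still show a systematic bend.

2. Choose the simplest model that back-calculates standards within 80 to 120%, allowing 75 to 125% at the limits. Confirm it with low controls if you ran them.

3. Apply that model, weighting and acceptance rule to all twelve plates, fitting each to its own standards.

4. Set the lower quantification limit at the lowest standard that passes consistently, with a CV within 25% and a signal clear of the blank. Flag samples beneath it without extrapolating.

If those two standards still miss, look at their raw signals. Values near the blank mean you've reached the assay's sensitivity limit, which no fit will rescue. Well-separated values suggest a dilution error, which duplicates from one tube would share.

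Should many fasting samples fall below the limit, rerun them with less dilution or an overnight incubation, adding extra twofold standards at the bottom.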